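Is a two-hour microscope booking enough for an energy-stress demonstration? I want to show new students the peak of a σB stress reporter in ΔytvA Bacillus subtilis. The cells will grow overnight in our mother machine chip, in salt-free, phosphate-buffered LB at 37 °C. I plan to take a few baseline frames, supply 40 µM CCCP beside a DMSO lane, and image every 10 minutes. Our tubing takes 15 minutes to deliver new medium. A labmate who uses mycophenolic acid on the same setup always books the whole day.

**Best answer:** Yes, two hours is enough, because your drug is CCCP.

Your labmate has a good reason for the long booking. In ΔytvA cells in a mother machine, 60 µg/ml mycophenolic acid drives the reporter up roughly tenfold more slowly than your treatment does. It gets halfway in around three hours and then holds a high level, so it has to be read once the curve has flattened. Reading it in the first hour loses most of the response.

Both drugs count as energy stressors, but they do not share a timetable. With 40 µM CCCP in your strain, medium and device, the signal is halfway up within 30 minutes of arrival, and the response is transient. Waiting all day would only show the students cells that are past their peak.

Take your baseline frames, switch the medium, and call the moment 15 minutes later time zero. Plot the average of the healthy, uncrowded lineages next to the DMSO lane, and measure the early peak above baseline. Keep the booking you have.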